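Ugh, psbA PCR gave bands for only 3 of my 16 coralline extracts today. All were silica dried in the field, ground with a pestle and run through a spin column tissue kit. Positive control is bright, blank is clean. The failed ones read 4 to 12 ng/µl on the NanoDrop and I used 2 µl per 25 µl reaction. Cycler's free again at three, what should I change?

Dilute the template first. With a bright control, the likeliest problem is inhibitors carried over from the algae, and NanoDrop readings that low don't reliably show how much DNA you have.

For three o'clock:

- Run the 13 failures at 1:10, using 1 µl per reaction, and add 1:50 if there's room.
- Add BSA to 0.4 µg/µl final and use 38 to 40 cycles, keeping the annealing temperature and both controls.
- Spike positive control DNA into two or three extra reactions containing 2 µl of undiluted failed extract, without BSA.

If the spiked reactions fail, it's inhibition, so clean up any extracts that dilution doesn't rescue with beads or another column.

If they amplify but the dilutions stay blank, you probably have too little algal DNA. Extract again from shavings of just the pink surface, since the white interior is mostly carbonate. Grind 10 to 20 mg to a flour, lyse overnight with proteinase K at 56 °C, spin out the grit before loading, and elute in 50 µl.

For any holdouts, try a shorter psbA fragment in case the DNA is degraded, or different primers if the failures all look like one taxon.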